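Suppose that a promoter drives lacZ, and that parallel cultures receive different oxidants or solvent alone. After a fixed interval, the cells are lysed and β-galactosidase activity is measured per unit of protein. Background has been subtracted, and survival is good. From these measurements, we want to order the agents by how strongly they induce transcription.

Activity arises through transcription, translation and enzyme survival. Roughly, then, enzyme fold = mRNA fold × s, where s is working enzyme per transcript relative to the control. Each oxidant can lower s differently, so activity ratios can reverse the true order. Solvent, promoterless and viability controls never measure s.

Ranking by mRNA removes that unknown. Since efficient PCR doubles its product each cycle, fold = 2^(ΔCt control − ΔCt treated), with ΔCt being target Ct minus a steady reference's Ct. Accept activity only where an agent lowers neither preformed enzyme activity nor an unregulated fusion's activity per transcript.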